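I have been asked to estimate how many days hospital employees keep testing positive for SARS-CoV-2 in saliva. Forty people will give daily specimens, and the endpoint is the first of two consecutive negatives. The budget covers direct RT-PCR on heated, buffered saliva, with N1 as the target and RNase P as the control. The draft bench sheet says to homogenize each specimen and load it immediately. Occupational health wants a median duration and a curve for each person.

My endpoint depends on negatives being real. Late in infection there is little virus, so a few cycles of interference could end someone's curve days early. Homogenizing at loading invites this, probably by putting inhibitory debris in the well. Varying amounts of debris could also mimic a rebound.

I will rewrite the sheet. Specimens get 30 minutes at 95 °C, cool with their caps on, and are mixed with an equal volume of 2× TBE-Tween. They then rest upright at room temperature for no less than five minutes. Only supernatant goes into the plate, at 5 µL per 15 µL of master mix. Nobody remixes between wells, and a bumped tube rests again. Centrifuging instead would need its own validation.

Support for this is narrow and laboratories disagree, so I need a local check before enrolment. I will fix the cutoff from our standard curve and detection limit, and confirm that our primers work in saliva. I will add inactivated virus, at around a million copies per mL, to a few dozen unpooled negative salivas before processing. Replicate wells from rested and homogenized tubes will give me detection rates and delays relative to the expected Ct. At full efficiency, each cycle of delay doubles the apparent loss.

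Resting will not fix everyone. A specimen can look clear, give normal RNase P and still suppress the viral signal. I will therefore run a separately spiked aliquot of each negative that defines an endpoint. If the spike fails, or I still suspect infection, I will extract RNA or request a swab instead of trusting dilution or more heat. Unresolved days will be recorded as indeterminate.

Only then will I calculate the median, describing it as the duration of detection by this assay and noting that remaining misses could shorten it.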